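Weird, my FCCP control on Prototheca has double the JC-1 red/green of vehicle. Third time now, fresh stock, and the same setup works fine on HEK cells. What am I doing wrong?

Probably nothing. In P. wickerhamii, the related uncoupler CCCP can raise JC-1 red/green instead of lowering it, and you're probably seeing the same thing, though it may not hold for every species or protocol. Your HEK result shows the reagents work.

The cause is unsettled. One possibility is that JC-1 loads poorly in Prototheca, and FCCP increases loading by draining the ATP that powers dye efflux. More dye could then form red aggregates regardless of mitochondrial potential.

Look at red and green separately, image the cells, and add an azide tube (try 5 to 10 mM) and a cell-free tube of dye plus FCCP.

- If vehicle cells are dim and azide also raises the ratio, efflux is likely. Try loading for 60 minutes with glucose present, washing, and only then adding FCCP.
- If red sits on the wall or in clumps, or appears without cells, the dye is sticking or precipitating. Drop to 1 to 2 µM, dilute it in warm buffer and wash well.
- If FCCP-treated cells take up PI in a parallel tube, damage may be letting dye in. Titrate FCCP from 1 to 20 µM and shorten the exposure.

Should the ratio still rise, try 50 to 100 nM TMRM, trusting it only if you see mitochondrial staining that FCCP removes. It can be pumped out too, so oxygen consumption plus ATP is the safest fallback for assessing mitochondrial function. Until a depolarizing control lowers the signal, don't interpret these ratios as membrane potential, even by inverting the scale. Report them alongside the FCCP result, with no direction assigned.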